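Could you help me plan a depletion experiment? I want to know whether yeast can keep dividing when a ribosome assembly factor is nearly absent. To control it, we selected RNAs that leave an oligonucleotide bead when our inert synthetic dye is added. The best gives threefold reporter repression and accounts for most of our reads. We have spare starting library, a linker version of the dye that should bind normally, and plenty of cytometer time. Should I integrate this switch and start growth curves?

Your reads arise from repeated rounds of docking and release, so they favour switches that hybridise well. This process, Capture-SELEX, selects against aptamers that enclose their docking sequence, and a much tighter switch could be among them. That matters because cells may grow normally on a third of the factor, leaving your question unanswered.

I would first add a column arm. Couple the dye to resin and select from the starting library for about ten rounds, preclearing on blank resin, washing with twelve column volumes and eluting with roughly 500 µM dye. Save every round.

Put rounds six, eight and ten into your reporter and presort for expression. Score clones singly, dividing normalised signal without dye by that with dye. Above all, persist with the late pools even if they look inert. Budget 3/f clones for frequency f, which means 600 for one in 200.

The evidence is too sparse to promise a winner, so retransform outliers beside your present switch. Check dose response and specificity, tune the closing stems, and confirm protein depletion before interpreting growth.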